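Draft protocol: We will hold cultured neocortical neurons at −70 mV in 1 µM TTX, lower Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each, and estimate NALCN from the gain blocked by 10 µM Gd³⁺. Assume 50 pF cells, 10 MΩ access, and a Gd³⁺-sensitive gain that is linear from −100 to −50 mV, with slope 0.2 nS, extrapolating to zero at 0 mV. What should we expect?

Comments: A current defined by subtraction includes whatever else the drug blocks. In such neurons, low divalents can apparently recruit a Gd³⁺-sensitive outward current that hides part of NALCN at rest. To do so, however, it must contribute to the difference current, bending the curve and pulling its reversal well below 0 mV. Your line is straight and points to NALCN's own reversal potential, so direct measurement at rest is adequate. Expect 0.2 nS × −70 mV, or about −14 pA.

1. Record the steady current at −70 mV in normal and low divalents, in TTX.
2. Repeat both with Gd³⁺.
3. Subtract the second shift from the first, and report this as each cell's estimated NALCN gain.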